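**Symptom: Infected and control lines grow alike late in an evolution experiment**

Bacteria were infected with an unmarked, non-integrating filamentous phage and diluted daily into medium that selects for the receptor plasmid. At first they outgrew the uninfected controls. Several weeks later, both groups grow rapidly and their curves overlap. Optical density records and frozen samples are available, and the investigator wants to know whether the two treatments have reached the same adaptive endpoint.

**Possible cause:** The phage may be gone. Transferring infected culture alone can lose it from most populations, regardless of an early growth benefit or receptor selection. Imperfect inheritance is the likely reason, although host resistance may contribute. Rapid growth can continue without phage.

**Diagnosis:** Filter a sample of every line, controls included. Place 2 µl on 0.7% top agar containing susceptible ancestor. A positive spot demonstrates phage production. If it is negative, use PCR to look for lingering defective or integrated genomes.

**Remedy:** Restart from the founders or phage-positive stocks, and do the following at each passage.

1. Have an overnight of uninfected ancestor ready, grown from the freezer in the same medium.
2. Dilute it 1:100.
3. Add 2 µl of this and 2 µl of the preceding culture to 196 µl of medium. With similar undiluted densities, about 1% of cells will be fresh hosts.

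Treat controls alike, and retest every five passages and at completion. If vertical transmission is the treatment under study, omit the addition and run extra replicates to allow for losses.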